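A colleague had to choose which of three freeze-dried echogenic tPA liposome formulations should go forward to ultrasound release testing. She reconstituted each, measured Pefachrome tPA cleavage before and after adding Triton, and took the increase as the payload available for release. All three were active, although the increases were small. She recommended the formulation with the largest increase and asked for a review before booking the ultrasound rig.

The recommendation should wait, because those increases may not measure payload. Enclosed tPA in this type of liposome can already cleave a small substrate before lysis. Her subtraction then removes the very pool she wants, and a well-loaded formulation could come last. She should rank them by activity shielded from PAI-1, as follows.

1. Bring each formulation and a free tPA control to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4.
2. Divide each among four tubes of equal final volume. A receives buffer, B receives PAI-1, C receives Triton X-100, and D receives both.
3. Give 0.5% Triton five minutes at room temperature, then give a two- to fourfold molar excess of active PAI-1 another five.
4. Dilute 40-fold, then serially, in buffer containing 1 mg/mL BSA.
5. Combine 100 µL with 100 µL of 2 mM substrate. Take blank-corrected initial slopes at 405 nm, using dilutions where rate tracks concentration.
6. Calculate the enclosed percentage as 100 × B/A. Subtract the background, 100 × D/C, for a conservative figure. Expect that background to be a few percent.

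She should not reject a run because B stays active. That activity is the payload, as long as free tPA is nearly silenced, D is far below B, and B holds steady with more inhibitor.

Laboratories disagree about how much lysis adds, so she must check every formulation. Divide C by the factor by which Triton changes free tPA activity. If this corrected C clearly exceeds A, use it in 100 × [1 − (A − B)/C] instead.

She can then choose on protected activity per vial. Pellet recovery is no substitute, since it includes surface-bound enzyme. Protection does not prove that the enzyme lies in the lumen, and whether ultrasound frees it remains to be tested.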